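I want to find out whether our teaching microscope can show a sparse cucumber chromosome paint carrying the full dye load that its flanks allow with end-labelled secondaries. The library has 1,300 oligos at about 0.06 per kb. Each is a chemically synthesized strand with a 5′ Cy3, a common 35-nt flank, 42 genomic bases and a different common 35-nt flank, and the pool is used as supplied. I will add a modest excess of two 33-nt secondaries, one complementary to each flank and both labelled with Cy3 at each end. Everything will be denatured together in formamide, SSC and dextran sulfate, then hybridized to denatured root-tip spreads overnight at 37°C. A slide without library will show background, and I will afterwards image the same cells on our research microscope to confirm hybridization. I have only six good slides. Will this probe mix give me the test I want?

Each library strand can carry five dyes, one of its own and two on each secondary, provided both flanks are present and free to pair. Amplifying a library can trim a flank or introduce a competing complementary strand, but yours is synthesized and used as supplied, so both sites should be available. That gives at most 6,500 dyes over roughly 22 megabases. The paint may be faint, but whether it is too faint is what you want to learn.

Denaturing everything together does no harm, since the secondaries can find their flanks as the mix cools. A 33-base duplex of ordinary composition should hold at 37°C in the usual formamide and SSC mixture, although with less margin than the 42-base genomic match. Because the flanks differ, the secondaries do not compete for a site, and a modest excess of each should fill most sites overnight. Any general stickiness they have will appear on your slide without library.

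Could the dyes quench one another? Those on a single bound secondary are about eleven nanometres apart, which is ample. The close pair is at the library strand's 5′ end, where its own Cy3 sits within a couple of bases of one secondary's 3′ dye. Those two may interact and lose some brightness, so five dyes need not give five times the light of one. However, the other three are well separated, and that contact comes with filling every end position. Removing a dye would mean buying a new oligo for an uncertain gain and no longer testing the full load.

A blank view on the teaching microscope could also mean failed hybridization, but imaging the same cells on the research instrument separates those explanations. Your order gives the weaker microscope the unbleached sample, too.

So yes, I am fairly confident this mix gives you the test you want, though I cannot predict whether the paint will be visible. Use it as designed, starting with one painted slide and the background control, and keep four in reserve.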